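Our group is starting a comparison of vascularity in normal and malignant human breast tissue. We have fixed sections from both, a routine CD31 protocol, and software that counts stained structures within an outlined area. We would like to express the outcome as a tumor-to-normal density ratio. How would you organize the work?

A vessel count arises when an antibody produces enough signal for a structure to cross a detection threshold. It therefore reflects marker expression as well as abundance. Most normal lobular capillaries can fall below that threshold for CD31 and von Willebrand factor while staining clearly for CD36. Carcinoma vessels usually pass it for CD31 but not CD36. Your routine protocol may consequently shrink the ratio's denominator.

1. Label each section for CD31 and CD36 in distinct channels, with thresholds based on no-primary controls.
2. Sample intralobular, interlobular, and tumor stroma separately by anatomy, masking adipocytes.
3. Verify a sample of CD36-only structures through laminin sheaths, single-file erythrocytes, and links to CD31-positive vessels.
4. Add the CD36-only, CD31-only, and double-positive vessels, merging pericytes with their vessel, and divide by area. Build your ratio from these totals, and report each class's share.

This pattern may not hold in every laboratory, as results have been inconsistent. Calculate the ratio from CD31 alone too, and see how far the two disagree in your material.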